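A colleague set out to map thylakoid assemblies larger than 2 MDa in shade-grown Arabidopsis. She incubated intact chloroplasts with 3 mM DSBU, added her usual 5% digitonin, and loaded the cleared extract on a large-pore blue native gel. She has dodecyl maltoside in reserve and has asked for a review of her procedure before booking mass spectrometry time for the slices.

The extraction should be redone before she books. Digitonin dissolves progressively less chloroplast material as DSBU increases, so her targets probably went out with the pellet. Her reserve detergent recovers mainly smaller complexes. She should lower DSBU to about 1 mM and solubilize in 1% SDS, letting the cross-links do the job of preserving contacts. The large-pore gel can stay, but the sample needs no Coomassie, and 0.1% SDS should replace the dye in the cathode buffer. She should assess recovery by iBAQ and cross-link counts in the upper slices, even if the lane looks pale.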